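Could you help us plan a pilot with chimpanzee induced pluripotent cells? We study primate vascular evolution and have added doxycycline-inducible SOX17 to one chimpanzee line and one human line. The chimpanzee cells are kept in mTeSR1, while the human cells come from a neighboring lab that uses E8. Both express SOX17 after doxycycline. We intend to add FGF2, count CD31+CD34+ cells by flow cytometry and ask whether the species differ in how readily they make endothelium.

Put both lines in the same maintenance medium before comparing them. In human cells, several passages in albumin-free E8 can raise conversion by roughly thirty percentage points relative to mTeSR1. Your present design could therefore make a medium effect look like a species difference, however carefully you match the induction.

Grow each line in both media for about three passages, checking that the chimpanzee cells stay healthy and undifferentiated in E8. Start all four cultures in Advanced DMEM/F12 containing GlutaMAX, ascorbic acid and at least 500 ng/mL doxycycline, and induce for five days. Replate more sparsely on day 2, and provide 25–50 ng/mL FGF2 from that point onward. Using antibodies validated for both species, read CD31/CD34 and VE-cadherin on matched days between 5 and 8, with no-doxycycline and no-FGF2 controls.

The case for E8 is limited to one human embryonic line, so your pilot must establish whether it applies to either of yours. You will also need more donors before attributing any remaining difference to species.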